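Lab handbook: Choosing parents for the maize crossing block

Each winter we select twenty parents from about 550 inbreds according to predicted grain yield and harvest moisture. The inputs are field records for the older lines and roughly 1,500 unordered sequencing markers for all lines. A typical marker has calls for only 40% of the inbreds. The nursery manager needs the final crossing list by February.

1. Fill gaps across all lines, without phenotypes, once with marker means and once by iterative random forest regression on the other markers. Means alone can blur the relationships that parent rankings depend on.
2. Keep both versions even if masked-call R² is near zero. Forests tend to help most under heavy missingness, where recovery looks worst.
3. Cross-validate each trait on identical, repeated folds, also checking within heterotic groups, because gains vary and structure inflates accuracy.
4. Rank parents using whichever version predicts that trait better, since those predictions determine the crosses.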